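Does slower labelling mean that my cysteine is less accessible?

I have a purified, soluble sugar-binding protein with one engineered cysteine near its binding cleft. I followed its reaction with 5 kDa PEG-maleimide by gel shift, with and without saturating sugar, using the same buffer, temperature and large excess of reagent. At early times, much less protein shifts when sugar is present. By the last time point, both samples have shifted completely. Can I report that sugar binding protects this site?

Best answer: Yes, and you can use the shifted fractions as they stand.

Comparisons like this go wrong when samples have different labelling ceilings. That happens with nascent chains stalled on ribosomes, where even cysteines outside the exit tunnel label only partly, to a level that depends on the construct. An extended chain can then label less than a compact one. In that setting, you must scan cysteine positions and find where labelling drops relative to each construct's own plateau.

Both of your samples shift completely, so they share the same ceiling, and the early difference reflects reaction rate.

Subtract background and calculate f = shifted/(shifted + unshifted) at each time. With reagent in large excess, fit f = 1 − exp(−kt), check that the curve describes the data, and compare k across replicates. The rate without sugar divided by the rate with sugar is your protection factor. Describe the site as less reactive in the bound protein, consistent with reduced accessibility. Either direct obstruction or a conformational change could explain that.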